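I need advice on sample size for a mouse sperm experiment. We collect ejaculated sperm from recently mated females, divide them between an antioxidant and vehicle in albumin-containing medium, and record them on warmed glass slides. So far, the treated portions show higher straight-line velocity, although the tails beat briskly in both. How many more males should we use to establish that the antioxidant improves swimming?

Hold off on adding males, because replication cannot separate better swimming from reduced sticking. Albumin does not keep ejaculated mouse sperm off glass, and a majority will be tethered by the head when fresh. Mean straight-line velocity is approximately the free value multiplied by (1 − f), where f is the fraction tethered throughout. Your antioxidant might simply lower f.

1. Coat warm, clean slides and coverslips with molten 0.5–1% agarose in water and dry to a thin layer. Space the coated faces about 100 µm apart, rehydrate with medium at 37°C and drain.
2. Verify the surface, since success is not guaranteed. Compare it with bare glass using a single fresh ejaculate. Count both temporary and lasting head attachment, aiming for roughly 10% at most without weaker beating. Poly-HEMA is a fallback.
3. Film both treatments at an identical, short time after mating and collection.
4. Analyze unattached tracks and report attachment by male and treatment. If attachment differs, see whether restoring the excluded tracks alters the answer.

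Use the variation in those new measurements to choose your sample size.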